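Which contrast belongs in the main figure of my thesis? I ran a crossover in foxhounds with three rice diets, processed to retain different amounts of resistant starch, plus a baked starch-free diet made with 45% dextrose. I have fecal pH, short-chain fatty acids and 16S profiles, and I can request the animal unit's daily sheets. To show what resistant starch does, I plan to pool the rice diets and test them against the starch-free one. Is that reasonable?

Get the daily sheets before choosing a figure. A food with that much dextrose can give dogs diarrhea, probably because sugar draws water into the intestine. The resulting feces can have high pH, less than half the usual fatty acids and a very different bacterial community. Your pooled test would present all of that as a benefit of rice. Other labs' findings are mixed, so verify it in your hounds as follows.

1. Make a table of stool score, fecal dry matter, food intake and weight change per diet. Good stools score 3.5–4 where 1 is liquid and 5 is hard. Do not trust collected weight, because runny stool gets left behind.
2. Divide each wet fatty acid value by that sample's dry matter fraction. A gap that survives can still be due to diarrhea, since you have removed only dilution.
3. Measure resistant starch in the foods as fed. Ask whether the assay counts free dextrose as starch, and remember that ground samples may not predict delivery to the colon.
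4. Test every pair of diets. If the rice diets cluster together and stand equally far from the sugar diet, suspect the control.
5. Interpret Shannon diversity alongside clinical signs, as it can be higher in dogs with diarrhea.
6. If the control caused diarrhea, say that this probably explains its differences, and build your main figure from a separate analysis of tolerated diets. If only one remains, you cannot determine the resistant starch effect. If the sheets are lost, state that diarrhea remains a likely explanation.

Be ready for a modest figure. When all the foods contain around 2% resistant starch or less, total acids and microbiota may hardly differ. That would not prove resistant starch useless, especially as your processing changed along with dose. For a follow-up, try a thoroughly extruded rice control and test its tolerance first.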